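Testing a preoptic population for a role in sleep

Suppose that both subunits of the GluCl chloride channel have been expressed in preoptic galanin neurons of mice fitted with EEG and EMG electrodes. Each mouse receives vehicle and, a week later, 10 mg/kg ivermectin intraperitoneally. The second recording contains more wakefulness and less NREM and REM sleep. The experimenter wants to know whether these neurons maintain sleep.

These recordings support no conclusion about the neurons, because 10 mg/kg ivermectin can produce this pattern without any channel. Repeat at 5 mg/kg, adding mice that express only the nonfunctional β subunit. That dose can silence cells without detectably disturbing control sleep, whereas 2.5 mg/kg may do nothing even with both subunits. Evidence for this narrow window is limited, so verify that your controls sleep normally and your target cells are inhibited. Then subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit mice, and test the group × treatment interaction.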